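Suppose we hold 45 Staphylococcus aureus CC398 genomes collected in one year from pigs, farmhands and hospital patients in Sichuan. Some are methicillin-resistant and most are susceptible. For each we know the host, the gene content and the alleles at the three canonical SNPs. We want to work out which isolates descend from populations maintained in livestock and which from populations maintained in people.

A lineage SNP records descent from one ancestor, whatever host the descendants occupy. The canonical livestock alleles mark the branch prevalent in European and North American animals. A branch that entered animals separately would not inherit them. China has such a branch, including pig MRSA, so a "human" result there pools two different populations. Splitting a tree into classic livestock and everything else pools them too.

Separating them requires finer ancestry, so we build a core-genome tree, masking recombination because imported DNA distorts descent. A branch can only be seen to be animal-associated if its animal members are present. We therefore add regional animal, worker and patient genomes to international references, keeping susceptible isolates because they form most of this branch.

Life in animals also changes gene content. Human-specific immune evasion genes tend to be lost, while local resistance genes are gained. Three assignments follow:

- Livestock SNPs, usually with tet(M), identify the classic clade.
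- Human SNPs, supported animal clustering and missing scn, chp or sak identify regional livestock, with tet(L) as corroboration.
- Human SNPs and supported human clustering, generally with immune evasion genes, identify human association.

Other placements remain unresolved.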